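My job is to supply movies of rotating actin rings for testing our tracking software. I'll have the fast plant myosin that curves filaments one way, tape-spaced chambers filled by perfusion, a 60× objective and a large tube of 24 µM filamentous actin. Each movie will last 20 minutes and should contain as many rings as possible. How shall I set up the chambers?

My instinct is to get the most product by putting in the most material. That assumes the response keeps climbing, whereas a hard-driven process often turns over because some necessary step starts to fail. I remember that a magnetic mill can grind dried root less finely at its highest rate, possibly because the striker gets pulled back before completing its blow.

What step could fail here? Collisions would be plentiful. But filaments first run in streams along the filling direction, and they have to bend out of those to close a loop. Crowding seems to stabilise the streams. With concentrated stock, I could end up with ringless movies and suspect a bad motor preparation.

So I want moderate coverage, around the start of collective motion, since rings are delayed and suppressed well before the surface saturates. The working figure for this motor, which I couldn't have reasoned out, is 15 filaments/µm². I'll dilute tenfold to 2.4 µM, include a trace of labelled filaments, bind without ATP and wash. Dividing the labelled count by the area and the labelled fraction will give me the actual density. Then I'll add ATP and expect mature rings by ten minutes. If streams linger, I'll check my wash and dilute further.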